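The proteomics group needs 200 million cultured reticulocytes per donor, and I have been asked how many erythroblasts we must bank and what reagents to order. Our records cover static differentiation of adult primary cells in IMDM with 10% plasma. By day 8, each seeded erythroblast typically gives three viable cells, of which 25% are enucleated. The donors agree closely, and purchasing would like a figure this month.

The arithmetic is viable count × enucleated fraction ÷ cells seeded, which gives 0.75 reticulocytes per erythroblast. That means about 270 million erythroblasts per donor before handling losses.

However, that budget assumes IMDM, whose salts and nutrients differ from those in blood. It can limit differentiation despite the plasma, and donors sharing that limit could still agree closely. Human plasma-like medium (HPLM) tends to give about double the day 8 enucleation and more cells, so we might need half the bank or less.

That expectation rests on limited evidence, so I will pilot it before ordering. I will divide cells from three donors between the two bases at equal density, each with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. After feeds on days 3 and 6, I will count on day 8, excluding free nuclei, and measure the CD235a-positive, DRAQ5-negative fraction.

The bank size will be 200 million divided by the better yield, plus an allowance for thawing and purification. Until then, purchasing gets a provisional figure labeled as IMDM-specific.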